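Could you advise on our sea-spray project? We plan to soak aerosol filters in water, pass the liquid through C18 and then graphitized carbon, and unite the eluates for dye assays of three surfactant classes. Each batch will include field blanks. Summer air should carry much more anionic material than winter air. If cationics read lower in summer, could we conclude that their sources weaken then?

People will ask about contamination from the filters, but your field blanks address that.

My concern is that your two groups differ in something that enters the assay alongside the target. When such a substance alters the response, a difference in background passes for a difference in amount. In vaccine testing, a preservative carried onto an antibody plate lowers the signal, so unlike formulations can't safely share a standard.

In seawater extracts, anionics depress cationic readings by up to about 80%. I suspect your aerosol extracts will behave similarly, giving a summer dip even with steady sources. Cationics also inflate nonionic readings, so those could mislead too.

Don't unite the eluates, because C18 mainly recovers anionics and carbon mainly cationics. Dry each separately, redissolve in about 4 mL of water, perform all three assays on each, and total the amounts afterwards. Confirm the separation by processing a filter dosed with mixed standard. Then spike extracts from both seasons with cationic standard, and trust a summer dip only if recovery is good in both.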